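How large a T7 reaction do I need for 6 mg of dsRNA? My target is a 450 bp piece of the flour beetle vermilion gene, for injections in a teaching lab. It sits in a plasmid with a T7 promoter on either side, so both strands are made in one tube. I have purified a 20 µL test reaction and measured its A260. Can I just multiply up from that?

**Best answer:** You can, but rebuilding the template should cut the volume roughly three- to sevenfold. Your promoters face each other, which lowers yield in vitro, probably because opposing polymerases get in each other's way.

Give each promoter its own target copy and point them apart. From left to right, assemble three leftward terminators, the target, a leftward T7 promoter, about 225 bp of spacer, a rightward T7 promoter, the target again, and three rightward terminators. Both copies need the sense sequence on top, or you will make the same strand twice.

Linearize in the backbone and incubate 250 fmol per 20 µL for two hours at 37°C. Digest with DNase and RNase T1, then purify. The terminators give fewer apparent multimers than run-off ends, provided you trim their single-stranded tails.

Micrograms of dsRNA equal A260 × 46.5 × dilution factor × volume in mL. Multiply by the full-length fraction from a native gel, and scale from that. Few conditions have been tested, so run your old plasmid alongside in the pilot.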